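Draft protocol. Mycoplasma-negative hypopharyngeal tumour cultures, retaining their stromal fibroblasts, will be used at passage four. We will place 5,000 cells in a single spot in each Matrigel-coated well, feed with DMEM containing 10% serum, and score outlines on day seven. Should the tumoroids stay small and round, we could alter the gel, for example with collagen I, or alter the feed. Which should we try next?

Comments. Poor growth often raises the question of mycoplasma, but these cultures have tested negative. More important is that a change aimed at one cell type will reach a second, strongly contractile one. A scaffold that gives migrating cells tracks can also give their neighbours ropes with which to pull it down.

Collagen would rouse your fibroblasts to do just that, probably through their integrins. Outlines would be drawn inward, and you could conclude that the tumour cannot invade when the gel had simply failed.

Expect collagen to put these wells at risk of collapse after about five days, with no dose established as safe. Change the feed instead.

1. Keep the gel as pure Matrigel at 4 mg/mL.
2. Grow cancer-associated fibroblasts to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum.
3. Centrifuge their medium, filter at 0.22 µm, and store a pooled batch at −80°C.
4. Mix it 1:1 with complete Endothelial Cell Growth Medium 2 for feeding.
5. Follow untreated wells of every isolate to day seven, checking for retraction.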